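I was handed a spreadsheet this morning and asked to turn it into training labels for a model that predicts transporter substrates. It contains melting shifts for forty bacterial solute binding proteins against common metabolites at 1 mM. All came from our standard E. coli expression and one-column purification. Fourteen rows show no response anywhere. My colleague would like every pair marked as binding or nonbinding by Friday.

I can't call those fourteen nonbinders yet. They may have arrived holding host metabolites, and I could be teaching the model to reject tight binders. Surely millimolar ligand would stabilise them regardless? Equilibrium says so, yet a protein can go from no response to around 10 °C after exhaustive dialysis.

I'll request four consecutive dialyses with hard stirring, since escaping ligand rebinds, followed by the original metabolite plate. I don't know how many will change, as the evidence is sparse. Until that rerun, those rows get marked unknown and stay out of training.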